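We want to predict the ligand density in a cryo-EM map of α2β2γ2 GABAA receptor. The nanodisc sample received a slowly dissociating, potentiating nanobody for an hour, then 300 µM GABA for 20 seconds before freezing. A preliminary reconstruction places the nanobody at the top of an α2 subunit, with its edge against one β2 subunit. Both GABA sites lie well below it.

Density reflects occupancy at freezing. For an initially empty site, approximate filling as θ(t) = θeq[1 − exp(−kt)], where k is the equilibration rate. Saturation makes θeq nearly one, but filling also requires kt to be well above one. A prebound potentiator may remotely close the contacted subunit's lid, making k small. Therefore predict a closed, empty pocket on the contacted β2 and a filled pocket on the other. Adding GABA first lets both fill beforehand. Evidence is limited and these rates are unmeasured, so freeze both orders and compare the pockets within each map.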